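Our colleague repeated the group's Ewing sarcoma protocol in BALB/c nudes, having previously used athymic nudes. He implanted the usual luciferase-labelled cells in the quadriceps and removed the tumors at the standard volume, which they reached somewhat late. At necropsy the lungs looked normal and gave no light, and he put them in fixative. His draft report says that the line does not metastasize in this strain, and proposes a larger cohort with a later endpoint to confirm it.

The report's conclusion does not yet follow. Imaging counts only those mice whose deposits are big enough to register. In this host, roughly half or more could have micrometastases without any glow or visible nodule. The late surgeries are a warning of small lesions, although slow growth is only a plausible explanation. More animals would not improve sensitivity, and waiting longer might not either.

Findings on this strain difference are limited and conflicting, so he should let his own tissue decide. He should embed all the saved lungs and read hematoxylin and eosin sections at regular intervals, noting incidence, focus count and lesion size separately. Ambiguous cell clusters need a human tumor marker. Negative blocks need additional levels, with closer spacing if those reveal tumor.

If he finds deposits, the report should say that metastases were present below the imaging limit. Subsequent BALB/c nude experiments should then be scored by histology and sized from the histological control rate. Work that requires luminescence should stay in athymic nudes.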